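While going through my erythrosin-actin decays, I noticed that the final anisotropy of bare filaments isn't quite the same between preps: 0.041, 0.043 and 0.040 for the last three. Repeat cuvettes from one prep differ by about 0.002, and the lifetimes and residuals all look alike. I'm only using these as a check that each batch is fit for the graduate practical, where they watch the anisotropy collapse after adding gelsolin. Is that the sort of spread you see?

Yes, that's a normal spread, and all three batches are fit for the practical. Your values have a standard deviation of about 0.0015, comparable to the 0.002 between cuvettes from one prep, so there's no sign that the preps really differ. The matching lifetimes and residuals support that.

The drop after gelsolin should be far larger than this scatter. Before the class, run one cuvette with the gelsolin and buffer the students will use, making sure there's free calcium (0.1 to 0.2 mM is plenty), since severing needs it. You could also give them your three values as a baseline for judging their own change.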